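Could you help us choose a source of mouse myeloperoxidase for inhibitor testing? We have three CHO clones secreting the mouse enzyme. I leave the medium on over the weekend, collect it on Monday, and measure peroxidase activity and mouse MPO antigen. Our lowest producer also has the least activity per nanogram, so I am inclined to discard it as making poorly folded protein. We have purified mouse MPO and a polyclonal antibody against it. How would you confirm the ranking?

An antigen assay counts MPO even after hydrogen peroxide has permanently disabled it. Cells and light-exposed medium supply that peroxide all weekend, and each clone loses a different share of its activity. Low producers probably suffer most, so keep that clone until you have tested it under protection.

1. Start new cultures with catalase already in the complete medium, and keep light off them. This matters most, since nothing you do on Monday can undo the weekend's losses. Try 0.5 µM first. That is no proven optimum, and rescue has been seen in only a few lines, so verify it for your mouse enzyme by titration. Pick one concentration beyond which no clone's specific activity improves.
2. Alongside these, grow each clone unprotected, plus untransfected CHO cells with catalase.
3. Change to fresh catalase medium every 24 hours. Over two days, test each harvest individually or combine them the same way for all clones.
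4. Supplement each harvest with 50 nM catalase and 1 mM PMSF, spin it, and freeze the supernatant at −80°C.
5. For weak samples, dilute about 7 mL twofold with pH 7.3 buffer plus catalase. Adsorb onto 50 µL of SP-Sepharose, rinse with 200 mM NaCl, release with 1 M NaCl, and dialyze.
6. Coat high-binding plates with your antibody at 2 µg/mL, capture the MPO, and wash before a 30–45 minute TMB development. Leftover catalase would use up the substrate peroxide, and serum would interfere.
7. Use other wells for the ELISA, because developing activity can destroy antigen. Your purified mouse MPO should calibrate both. Start with 4–250 ng/mL for activity and 0.5–30 ng/mL for ELISA, checking those ranges with your reagents.

Calculate 100 × active MPO / total MPO and see whether the protected samples come near the standard. If your low producer joins the others, its problem was peroxide exposure. Question its protein only if it still lags at saturating catalase.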